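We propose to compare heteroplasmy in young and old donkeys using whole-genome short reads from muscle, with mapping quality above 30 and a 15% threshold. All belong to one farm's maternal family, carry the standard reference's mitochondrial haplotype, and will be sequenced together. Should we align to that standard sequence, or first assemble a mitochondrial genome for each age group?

Review. Scoring two groups against one standard invites the question of whether it suits them equally. A score can favour a group for an irrelevant reason, as when a brain-image smoother earns better accuracy marks simply because it averages less. With mitochondria, that reason can be ancestry: donkeys from a deep lineage other than the reference's acquire extra apparent heteroplasmies, even under these filters, and need a reference from their own lineage.

For this to manufacture an age effect, however, one age group must lie farther from the reference. Here both carry its very haplotype, so new assemblies would essentially reproduce the sequence you already have. Take the first option. Align everyone to the standard reference, apply the stated filters, and compare the counts by age.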